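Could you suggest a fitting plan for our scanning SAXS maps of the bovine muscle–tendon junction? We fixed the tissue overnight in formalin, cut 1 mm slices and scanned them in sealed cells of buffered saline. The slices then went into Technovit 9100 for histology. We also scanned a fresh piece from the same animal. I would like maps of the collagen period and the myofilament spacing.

Use the usual native peak positions. Tissue scanned after Technovit 9100 embedding can lose its collagen peaks while its muscle peaks move to about 1.4 times their native q. Your slices were scanned before embedding, and formalin alone leaves both patterns near native, so no adjustment is needed.

1. Sum the equatorial sectors and locate the muscle (1,0) and (1,1) peaks near 0.17 and 0.30 nm⁻¹. Compare them with your fresh piece, bearing in mind that even unprocessed tissue sometimes lacks them.
2. Starting from those positions, fit two Gaussians plus background in each pixel.
3. Confirm that the positions have a ratio near √3 and that the scattering is perpendicular to the fibres. Map the spacings as d = 2π/q.
4. Along the meridian, fit the fifth and sixth collagen orders, starting near 0.47 and 0.56 nm⁻¹. Avoid the third, which can overlap the muscle signal.
5. Map the period as D = 2πn/q, where n is the order.

Report both maps as measurements of hydrated, formalin-fixed tissue.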